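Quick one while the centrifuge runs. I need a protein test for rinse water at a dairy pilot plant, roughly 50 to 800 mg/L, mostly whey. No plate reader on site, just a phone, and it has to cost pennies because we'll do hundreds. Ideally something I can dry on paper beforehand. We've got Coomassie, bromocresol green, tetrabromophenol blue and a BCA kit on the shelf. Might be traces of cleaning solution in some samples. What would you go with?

I'd use Coomassie, spotting the samples on plain paper and staining afterwards. You lose the pre-dried reagent, but it responds well to whey, costs pennies and washes out much of the cleaning residue.

1. Pencil a grid on filter paper. Apply 5 µL per spot, dry, and repeat to help at the low end.
2. Include 0, 50, 100, 200, 400 and 800 mg/L standards on each sheet, made from your own whey of known protein content.
3. Stain for 10 minutes in 0.1% Coomassie R-250 or G-250 in 40% ethanol and 10% acetic acid.
4. Destain in the same solvent until the background is pale, then dry.
5. Photograph in a light box with exposure locked and measure the red channel.

First check that 50 mg/L separates from the blank, and that 200 mg/L spiked into your worst rinse water reads within about 20%. Test promptly, since caustic and hypochlorite degrade protein.

For immediate results, use 20 µL of sample in 1 mL of Bradford reagent and photograph the tubes, though surfactants can interfere. If pre-dried is essential, use tetrabromophenol blue with 250 mM citrate, but expect to miss the low end and get false positives from caustic or quaternary ammonium sanitisers. On paper, pH 4 can give a stronger albumin response than the usual pH 3 but resists alkali less well, so try both with whey in your rinse water. I'd skip bromocresol green, which favours albumin, and BCA, which suffers from lactose and peroxide.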